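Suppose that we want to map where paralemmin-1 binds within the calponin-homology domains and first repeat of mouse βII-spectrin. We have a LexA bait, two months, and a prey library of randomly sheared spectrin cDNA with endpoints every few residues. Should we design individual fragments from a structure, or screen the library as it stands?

Fragment boundaries can preserve a piece that hides activity, much as a leftover hydrophobic stretch can spoil a receptor's display on yeast. In spectrin, preys cut between domains keep the first helix of the second calponin-homology domain, which probably masks binding. A false negative from this cause requires every prey spanning the site to retain the helix.

Random shearing ignores domain edges, so this library already includes starts beyond it. Screen the library in the ordinary way, without adding custom truncations. Sequence the positives, and take the interval from the largest start to the smallest end as their shared binding region, which may not suffice alone.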